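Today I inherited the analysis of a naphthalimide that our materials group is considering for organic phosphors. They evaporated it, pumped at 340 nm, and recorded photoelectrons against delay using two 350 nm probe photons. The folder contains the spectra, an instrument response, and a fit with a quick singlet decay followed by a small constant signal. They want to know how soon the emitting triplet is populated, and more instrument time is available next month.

A hasty report would equate singlet loss with arrival in the emitting triplet, and could make that arrival far too early. An upper triplet might hold the population while yielding almost no electrons. Ionization generally leaves the original hole intact, so a deep hole demands a high cation state.

First, I need the dominant configuration of every candidate state. I will calculate the triplets separately and mark any with no low-lying singlet equivalent, since our singlet signal cannot vouch for those.

Second comes the deciding check. I will delete the excited electron from each configuration, identify that cation, and evaluate eKE ≈ 7.1 eV − [E(cation) − E(excited state)], using the excited state's geometry for both. Using the lowest cation throughout would defeat the purpose. Negative or barely positive answers mark possible blind spots. If everything is easily reachable, I will turn to fast decay or overlapping spectra.

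Third, for marked states I will request an extreme-ultraviolet probe and inspect high binding energies. Closer delay spacing cannot open a closed channel.

Fourth, before next month I want broadband transient absorption in an alkane, solubility permitting, pumped at 340 nm. I will set magic-angle polarization, subtract the solvent response and correct the chirp. Both experiments need plenty of points across the first several picoseconds and beyond.

Fifth, I will fit separate spectral windows with sequential kinetics convolved with the instrument response. I am looking for one band decaying as another grows, with the product matching calculated triplet absorption.

Sixth, I will compare constants between techniques. An intermediate that builds up cannot be emptying too quickly to observe. Vibrational cooling can imitate this, so I will repeat in another solvent and seek gas-phase confirmation.

My report will label every lifetime by medium, since the differences can be large. Any deep-hole explanation stays provisional until ionization calculations or the higher-energy probe test it.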